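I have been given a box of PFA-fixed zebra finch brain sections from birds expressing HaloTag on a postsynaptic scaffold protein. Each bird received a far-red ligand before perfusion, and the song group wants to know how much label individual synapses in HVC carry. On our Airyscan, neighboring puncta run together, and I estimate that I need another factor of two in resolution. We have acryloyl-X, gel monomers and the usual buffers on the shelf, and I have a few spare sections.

Swelling the tissue twofold in a gel would supply that factor. My habit would be to soften it with hot SDS or protease, but the dye is held in the gel only through its protein. If that protein or its tagged fragment washes out, I will underestimate the label, however strong the dye-tag bond is. I don't know how large that loss would be, and at twofold I shouldn't need to risk it.

So I will leave the tissue unsoftened and expand it in pure water. Lightly anchored mouse brain in a high-acrylamide, low-acrylate gel stops at about twofold without cracking. Restraining it with PBS would only cost resolution.

1. I will anchor for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. I will shake the sections on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. I will polymerize them in chambers for 1 hour at 37°C.
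4. I will trim the gels and put them straight into pure water for three 1-hour washes at room temperature.
5. I will flatten each in a glass-bottom well under a coverslip held by four dabs of silicone grease.
6. I will acquire Airyscan stacks with the 40×/1.2 water objective at about 57 × 57 × 230 nm, segment the synapses and subtract local background.

Finch may behave differently from mouse, and even with mouse, labs using other recipes see cracking in water. One spare section therefore goes first. I will measure landmark distances before and after, look for tears and warping, and compare background-subtracted fluorescence summed over matched regions. Voxels should be roughly eightfold dimmer from dilution alone. If this tissue proves too tough, I may need softening after all, with its own signal check.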